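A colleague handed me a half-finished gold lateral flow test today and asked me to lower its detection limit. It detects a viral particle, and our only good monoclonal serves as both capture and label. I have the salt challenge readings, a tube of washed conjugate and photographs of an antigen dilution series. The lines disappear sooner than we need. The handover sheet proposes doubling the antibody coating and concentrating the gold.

Before I double anything, I should ask what will be left for the membrane to grab. My label reaches the antigen first and uses the very epitope needed for capture. A heavier coat or extra particles could hide it, especially in weak samples. Neither washing nor having many epitopes per virion rules that out.

I cannot assume less is better, either. The masking explanation rests on thin evidence, and experience is mixed: an optimum can sit near optical density (OD) 0.5, or signal can climb until background caps it around 4–6. I need to map both factors at once.

From the salt readings, I will take the lowest loading that holds A540/A620 near 3. I will coat at 0.5, 1, 1.5 and 2 times that amount, block, wash and check for aggregation. Each batch gets tested at OD 0.5, 1, 2, 4, 6 and 8 in one fixed volume, with levels on both sides of the inherited settings. Every combination needs duplicate blanks and weak positives in real matrix.

I will keep the darkest stable option with clean blanks, explore further if it borders the grid, and verify the detection limit with replicate dilutions.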